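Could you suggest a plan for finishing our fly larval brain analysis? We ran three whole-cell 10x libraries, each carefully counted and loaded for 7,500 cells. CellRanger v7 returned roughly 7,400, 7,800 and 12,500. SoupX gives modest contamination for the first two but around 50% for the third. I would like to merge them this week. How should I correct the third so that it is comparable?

Settle its cell calls first, because those extra 5,000 barcodes may be mostly ambient RNA and can exaggerate contamination severalfold. Look for a second, low peak in its log UMI histogram. If you find one, rerun with `--force-cells=9000`, increasing that number if the peak vanishes entirely, since you could then be losing cells. Threshold at this library's own dip, sparing any low-count population with its own markers. Recluster and estimate again before correcting. The 20% allowance has limited evidence behind it, so check that the estimate holds at slightly different caps.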